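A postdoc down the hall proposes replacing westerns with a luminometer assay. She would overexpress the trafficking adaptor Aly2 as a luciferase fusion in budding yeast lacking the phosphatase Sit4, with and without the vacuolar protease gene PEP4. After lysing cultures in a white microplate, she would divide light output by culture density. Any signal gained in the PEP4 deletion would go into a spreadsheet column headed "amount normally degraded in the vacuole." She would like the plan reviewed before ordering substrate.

That column would give a location to a difference in total protein. With a green fluorescent protein (GFP) tag, overexpressed Aly2 climbs strongly when Sit4-deficient budding yeast lose PEP4, but it reappears in the cytoplasm, and vacuoles show no GFP accumulation in either strain. If the luciferase fusion follows suit, the wells will brighten with no evidence that it ever reached a vacuole.

She should first examine a GFP version, driven by the same promoter, in wild-type and Sit4-deficient cells, each with and without PEP4. The dye CMAC at 15 μM will mark vacuoles. Scoring cells one by one will also reveal uneven recovery that a well averages away.

A vacuolar claim requires green signal in that compartment plus Pep4-dependent release of the protease-resistant GFP fragment, near 27 kDa on a blot. Cytoplasmic recovery instead calls for mRNA and protein decay measurements before she speaks of stabilization.

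I recommend ordering the substrate, adding the imaging, and renaming the column "change in abundance after PEP4 deletion."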